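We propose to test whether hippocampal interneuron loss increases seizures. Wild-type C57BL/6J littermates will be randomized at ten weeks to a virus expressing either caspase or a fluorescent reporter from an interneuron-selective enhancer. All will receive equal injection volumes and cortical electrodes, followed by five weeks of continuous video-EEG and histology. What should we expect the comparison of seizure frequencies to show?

In reviewing this, I asked whether the treated animals bring an inherited peculiarity that could be mistaken for the result. Specialised stocks sometimes do, like the wheat deletion line whose undetected chromosome fragment makes markers map to the wrong region. Ablation studies meet the problem with Vgat-FlpO heterozygotes, which can seize after injection and implantation alone, so that comparing them with noncarriers can overstate the effect of cell loss.

That confound needs a genetic difference between the arms, and here there is none. Targeting comes from the virus, no mouse carries a driver allele, and one stock is divided at random. Any seizures due to strain or surgery should fall on both arms alike. If ablation promotes seizures, expect an excess in the caspase group, and read it as the treatment's effect. I recommend proceeding as proposed.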